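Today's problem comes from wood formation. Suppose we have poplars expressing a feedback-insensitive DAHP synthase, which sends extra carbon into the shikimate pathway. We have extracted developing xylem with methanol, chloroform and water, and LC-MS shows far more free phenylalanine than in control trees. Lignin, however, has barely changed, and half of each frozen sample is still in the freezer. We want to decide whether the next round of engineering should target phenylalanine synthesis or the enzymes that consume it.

First, re-extract the spare tissue and separate the phases at pH 10. These trees may accumulate arogenate, the immediate precursor of phenylalanine, and with plain water about half of it becomes phenylalanine in the tube. Controls have little to convert. You could therefore blame the consuming enzymes when carbon is really waiting one step before phenylalanine.

Extract in cold 2:1 methanol:chloroform with norvaline as the internal standard, and centrifuge. To 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Vortex, spin, freeze-dry the upper phase, and redissolve it in 80% methanol with 1 mM NaOH.

Now use zwitterionic HILIC, because arogenate also makes phenylalanine ions inside the spectrometer. Of the two peaks at m/z 164.071 in negative mode, only the one matching your standard's retention time is phenylalanine. The later one reports arogenate.

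The inflation can reach sixfold, but that figure rests on limited Arabidopsis leaf data, so run a water aliquot alongside. If buffering lowers phenylalanine and raises arogenate, reconsider the last step of synthesis before engineering anything downstream.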